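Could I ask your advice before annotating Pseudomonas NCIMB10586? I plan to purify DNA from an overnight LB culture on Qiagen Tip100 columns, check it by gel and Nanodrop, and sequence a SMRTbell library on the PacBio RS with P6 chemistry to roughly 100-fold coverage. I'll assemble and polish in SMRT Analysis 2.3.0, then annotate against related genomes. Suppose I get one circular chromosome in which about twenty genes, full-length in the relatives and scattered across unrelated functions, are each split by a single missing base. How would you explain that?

Let's follow one of those bases from the cell to the annotation. It could really be absent, since strains accumulate pseudogenes, and a small founding colony passes its mutations to the whole culture. But genuine decay usually produces a mixture of stop codons, insertions and deletions, concentrated in dispensable genes. Twenty lesions, all single-base losses across unrelated functions, fit that poorly. Overnight growth would not fix so many mutations either.

Column purification and library preparation can shear or nick DNA, but that damage falls at different positions in different molecules and disappears from the consensus. Your gel and Nanodrop say nothing about single-base accuracy.

Sequencing is where the same base can be lost repeatedly. PacBio RS errors are mainly insertions and deletions, and in a run of identical bases a missed or merged pulse makes the run look shorter. Hundredfold coverage removes random errors, but Quiver polishing uses those same reads and can retain this bias. Twenty errors in roughly six megabases is still about 99.9997% accuracy, which is quite plausible for this pipeline. With nearly 90% of the genome coding, most would appear as frameshifts.

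I would therefore read these as residual consensus errors, probably in G or C homopolymers, with most or all of the genes intact in the organism. Check the sequence context, repolish after circularisation, and then correct with Illumina reads or Sanger-sequence the twenty sites from the same DNA. Annotate as pseudogenes only those that this confirms, and avoid restoring bases solely from the relatives.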